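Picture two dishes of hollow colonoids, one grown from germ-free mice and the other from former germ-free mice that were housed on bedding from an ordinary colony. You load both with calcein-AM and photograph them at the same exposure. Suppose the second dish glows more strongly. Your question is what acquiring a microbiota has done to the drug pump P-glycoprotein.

That glow is made by esterases. Colonization can boost carboxylesterases enough that brightness may rise even while the pump increases. And because these colonoids face inward, whatever they pump stays in your photograph. You therefore cannot tell whether efflux went up or down.

Direct evidence for the esterase effect is limited, so assay your lysates. Then open the epithelium into a tight monolayer on a filter and use rhodamine 123, which needs no enzyme. Divide permeability toward the apical side by permeability away from it, and compare how much tariquidar lowers that ratio in each group.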